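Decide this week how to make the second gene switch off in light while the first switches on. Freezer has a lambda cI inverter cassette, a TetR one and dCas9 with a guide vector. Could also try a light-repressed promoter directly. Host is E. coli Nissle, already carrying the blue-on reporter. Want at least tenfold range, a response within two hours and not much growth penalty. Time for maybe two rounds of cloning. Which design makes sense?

I'd use the TetR inverter, with a second copy of your blue-on promoter driving tetR and a tight promoter such as PLtetO-1 driving the second gene. TetR usually gives well over tenfold repression at little growth cost, and anhydrotetracycline lets you relieve repression to troubleshoot without cloning. This assumes nothing else in your strain uses TetR.

In round one, build it on a compatible low-copy backbone, such as p15A or pSC101, with four to six tetR ribosome binding sites spanning weak to medium. The usual failure is that dark leak makes enough TetR to shut the output off permanently. Assemble in a cloning strain, but screen in Nissle, comparing dark, blue, and dark plus about 100 ng/mL anhydrotetracycline. If the drug raises the dark signal substantially, you need less TetR. If blue barely lowers it, you need more TetR or faster output turnover. The drug is light sensitive, so keep that control dark.

Your two-hour limit is the hardest requirement. A stable protein needs more than three doublings to fall tenfold after transcription stops, so build versions with an ssrA tag on the output from the start, provided it tolerates a C-terminal addition. LAA gives fast turnover, while AAV preserves more signal. Tag TetR too if you need quick recovery in darkness. Save round two for adjusting expression, and check that the extra promoter copy hasn't weakened your original reporter.

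The cI cassette is a good fallback if TetR is already taken. High cI can sometimes lower expression from circuits with no designed cI target, and here it would peak just when your first gene should be on, so compare that reporter in blue with and without the inverter. Avoid the cassette if your blue system is pDawn, which already contains cI. In that case, putting the second gene directly under the FixK2 promoter, as in pDusk, is the simplest first try. With EL222, a directly repressed promoter is fast and cheap to build alongside, but may fall short of tenfold. I'd choose dCas9 only for a native chromosomal target, since it tends to be more burdensome and slower to reverse.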